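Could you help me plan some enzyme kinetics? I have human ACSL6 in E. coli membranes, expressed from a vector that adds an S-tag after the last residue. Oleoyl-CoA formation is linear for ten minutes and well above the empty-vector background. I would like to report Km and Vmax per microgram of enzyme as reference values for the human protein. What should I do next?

Rebuild the construct before collecting curves. A short C-terminal tag can leave ACSL6 about tenfold less active per enzyme than an N-terminal tag does, probably by hindering closure of the small C-terminal domain. The remaining activity can still be linear and saturable, so your checks would miss the loss.

1. Encode a start codon, six histidines, a short linker and full-length ACSL6, with a stop immediately after its last native residue.
2. Express this, untagged ACSL6, your present construct and empty vector in separate cultures.
3. Quantify with one anti-ACSL6 antibody, adding the bands near 70 and 140 kDa.
4. Vary oleate with Triton X-100 near 0.1 mM, ATP optimized within 1–20 mM and conversion below 20%.
5. Calculate (sample rate − empty-vector rate) / ACSL6 amount, then fit each construct.

Report the untagged parameters if the constructs disagree. Matching published numbers proves little if those also came from C-terminal fusions. The evidence for the penalty is narrow and results differ among laboratories, so let this comparison establish its size in your system.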